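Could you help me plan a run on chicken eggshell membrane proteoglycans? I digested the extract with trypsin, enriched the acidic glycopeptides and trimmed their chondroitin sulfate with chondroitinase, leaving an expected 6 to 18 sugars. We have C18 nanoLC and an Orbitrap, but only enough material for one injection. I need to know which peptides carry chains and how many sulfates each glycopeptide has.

The natural first choice is polarity switching, with negative scans to protect the sulfates. But negative mode sequences peptides poorly, and switching takes time from weak precursors. Sulfate falls off extensively during HCD, while loss in gentle nanospray appears limited, so run positive mode only.

Spray near 1.8 kV with 0.2% formic acid. Collect MS1 at 120,000 resolution and HCD at 30% and 40% energy. Search the glycan as a neutral loss on serine, requiring three b/y ions, the bare peptide or linker ladder, and m/z 362.11.

Count sulfates from the neutral monoisotopic precursor mass M, after subtracting adducts and other modifications:

s = (M − peptide − 993.2809 − 379.1115k)/79.9568

Here k counts disaccharides beyond the hexasaccharide. Integer s should fit within 10 ppm. A fragment 212.0086 Da above the bare peptide signals phosphate, which you must subtract.

The evidence comes from one setup, so overlay precursor chromatograms 79.9568 Da apart. If lighter species exactly track heavier ones at substantial intensity, treat your counts as minimums and soften the source for future samples.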